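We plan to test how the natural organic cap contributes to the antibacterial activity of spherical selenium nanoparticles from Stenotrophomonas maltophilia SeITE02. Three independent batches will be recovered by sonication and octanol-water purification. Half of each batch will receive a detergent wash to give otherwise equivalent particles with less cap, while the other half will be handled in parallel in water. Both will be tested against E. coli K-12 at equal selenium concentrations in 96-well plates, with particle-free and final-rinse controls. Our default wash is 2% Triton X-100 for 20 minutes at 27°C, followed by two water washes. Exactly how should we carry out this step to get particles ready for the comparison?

Your comparison needs the wash to remove cap material while leaving the particles otherwise alike. Triton at 27°C is unlikely to dissolve or crystallize much elemental selenium in 20 minutes, and losses during washing are covered if you match selenium afterwards. Detergent carryover is also a limited worry, since E. coli tolerates Triton well and your final-rinse control tests what remains free, although it cannot report on detergent bound to particles.

The harder problem is that the cap helps keep these particles apart. Triton can stabilize them while it is present, but you then rinse it away and pack the stripped particles into a pellet. They may well come back as aggregates, which expose less surface and settle faster in the wells, although reports of size changes after detergent washing are mixed. At equal selenium concentration, you could see a reproducible change in activity and attribute it to cap chemistry when the cells had simply received a different exposure. The water-treated half keeps its stabilizer, so it would not reveal this, and neither would the rinse control. A mild nonionic wash might leave enough cap to prevent clumping, but it might also remove very little, and I cannot tell from the recipe where 2% falls.

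I would therefore choose the wash in a small pilot before committing the three batches. Treat aliquots with water or, as starting guesses, 0.1%, 0.5% and 2% Triton for 20 minutes at 27°C. Give each two water washes, using the gentlest spin that recovers the particles and identical brief, cooled bath sonication, without drying the pellets. Then make two checks. Measure cap removal as protein and carbohydrate per unit selenium with detergent-compatible assays, and measure size by dynamic light scattering in your assay medium at the start and end of a cell-free incubation.

Use the strongest wash that reduces the cap while keeping the size distribution close to that of the water-treated half, and test those particles fresh. If none does both, aggregation remains a serious confound, and an activity difference cannot be assigned to the cap's own antibacterial action.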